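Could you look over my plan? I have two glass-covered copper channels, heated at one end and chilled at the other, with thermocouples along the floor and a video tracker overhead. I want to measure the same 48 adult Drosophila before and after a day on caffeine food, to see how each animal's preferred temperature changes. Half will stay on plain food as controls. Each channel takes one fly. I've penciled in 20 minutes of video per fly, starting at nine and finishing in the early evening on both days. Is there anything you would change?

I would replace the 20-minute video with one reading at three minutes. A fly on its own generally finds its preferred temperature by then, and the remaining footage adds little unless you want to study locomotion. Waits of 20–30 minutes are a habit from group testing.

Your present schedule takes 24 rounds of about 22 minutes, including handling, or almost nine hours. Flies choose warmer positions as their day advances. Pairing measurements at the same clock time helps, but you would still be averaging caffeine responses over very different parts of the daily cycle. Five-minute rounds put everyone inside two hours.

Here is the plan:

1. Validate the duration in your channels, because the three-minute figure comes from a small evidence base in wild-type flies on a different runway. Use about a dozen spares per duration at 3, 10 and 20 minutes, interleaved across afternoons. Check caffeine-fed flies too, as the drug affects activity. Go longer only if the drift is large enough to affect the change you hope to detect.
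2. Reserve the same two mid-afternoon hours on both days. Your capacity is 2 channels × 120 minutes ÷ (3 + 2) minutes, which is 48 flies. Rehearse the handling, since that leaves no slack.
3. Stabilize both channels at 18–30°C, keep the lighting constant, and make sure flies stay on the floor.
4. Put one future caffeine fly and one control in each round, swapping which channel gets which condition between rounds.
5. After three undisturbed minutes, note each position and interpolate its temperature from the neighboring thermocouples.
6. Move each fly to its assigned food and recheck the gradient. This automatically staggers the start of exposure.
7. Repeat the next day in the same order and channels, so every fly has had 24 hours on its food.
8. Subtract each baseline from the second reading, and compare those changes between caffeine and control flies.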